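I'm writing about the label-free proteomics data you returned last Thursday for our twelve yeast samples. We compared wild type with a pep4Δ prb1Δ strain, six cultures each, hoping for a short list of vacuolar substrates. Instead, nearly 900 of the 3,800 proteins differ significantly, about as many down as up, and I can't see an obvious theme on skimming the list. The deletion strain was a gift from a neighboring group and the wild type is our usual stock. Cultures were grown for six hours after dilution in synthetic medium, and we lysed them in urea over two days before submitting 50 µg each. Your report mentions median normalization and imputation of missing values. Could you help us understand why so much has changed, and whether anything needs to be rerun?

The likeliest cause is strain background, since different auxotrophies or mating types can shift hundreds of proteins. Growth state at harvest and lysis day come next. Vacuolar proteases can also remain active in urea, digesting mainly the wild-type extracts.

Please hold off rerunning, and send us both genotypes, harvest ODs and each sample's lysis day. We can check clustering, marker proteins and semi-tryptic peptides (a sign of digestion during lysis), then reanalyze without imputation, which can create false hits, requiring twofold changes at 5% FDR.

If backgrounds differ or each strain was lysed on its own day, you will need new samples. Remake the deletions in your stock, harvest four cultures each at OD600 0.6, quench with TCA and process them together. Adding nitrogen-starved cultures would help reveal autophagic substrates. Protease loss may also raise proteins indirectly, possibly through nutrient signaling, so GFP-tag your best candidates and check for vacuolar accumulation in the mutant and free GFP in wild type.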